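When deleting part of a promoter weakens a reporter in cotton seedlings, it is tempting to announce an element needed for normal expression. But the bacteria that deliver the reporter also provoke wound-responsive transcription, and the missing piece may merely have been responding to them.

Similarly, muscle precursor cells transfected in suspension with a polymer can seem poor at forming fibres, although they fuse well if transfected while attached. Detachment and concentrated polymer possibly stress them. Each time, a consequence of the procedure passes for a trait of the cells.

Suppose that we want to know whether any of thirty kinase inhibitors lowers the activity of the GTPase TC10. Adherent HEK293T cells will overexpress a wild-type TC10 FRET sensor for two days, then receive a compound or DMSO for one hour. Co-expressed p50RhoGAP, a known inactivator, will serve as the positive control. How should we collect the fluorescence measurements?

Whatever happens between dosing and reading is a second treatment, to which living cells may respond as strongly as to the first. A harvest would enter this experiment as inoculation and suspension transfection enter those above. Since handling raises one readout there and lowers the other, the parallels cannot supply a direction. For this sensor it is downward, so DMSO controls would already be inactive, and useful compounds would be missed.

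Specifically, trypsinization takes the sensor from nearly maximal activity to baseline, masking even GAPs. That baseline is useful for finding activators such as GEFs, but a search for decreases requires attached cells. Dose in coated plates, fix in place for 15 minutes with 1% formaldehyde, wash, and read through the bottom under PBS. Validate fixation against live monolayers. Interpret negatives only if DMSO wells read near an active mutant sensor and p50RhoGAP clearly lowers the ratio.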